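An error bar knows nothing about the measurement you decided against. Chemists, for instance, estimate weak binding by following a hydrogen atom's NMR signal as they add a partner molecule. Follow another hydrogen on the same molecule and, for unknown reasons, the apparent affinity can change enough to reverse which compound seems to bind best.

Zoologists meet something similar when predicting the size of a third molar from the first two. The same teeth can be larger than predicted by length and smaller by area, since area also includes width. In both fields, a reasonable choice of measure can decide the finding.

Now take a problem from cancer genomics.

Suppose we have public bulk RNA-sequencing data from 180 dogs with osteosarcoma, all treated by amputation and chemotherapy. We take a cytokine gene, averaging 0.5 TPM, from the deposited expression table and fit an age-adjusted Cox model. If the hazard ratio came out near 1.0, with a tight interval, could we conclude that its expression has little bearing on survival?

Notice that every dog's value comes through one of several defensible procedures. Whatever that procedure contributes is held constant, so the result can look more settled than it is. The pipeline behind the table is our chosen hydrogen, or our tooth length. With so few reads, decisions about annotation and read assignment can probably rival the real differences between tumours.

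In the human TCGA collection, standard quantifications of a weak gene can correlate at only about 0.4 and yield different survival conclusions. In dogs this is a suspicion, with no predictable direction, but we might be dismissing an association that another pipeline would show.

So obtain a second quantification, reprocessing the reads if necessary, and name the primary one before examining outcomes. On the same dogs, calculate their correlation and how often they agree about which side of the median an animal falls on. Standardize each, fit identical Cox models, and report both hazard ratios per standard deviation with their intervals. If the conclusions differ, keep the primary estimate and call it processing-sensitive.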